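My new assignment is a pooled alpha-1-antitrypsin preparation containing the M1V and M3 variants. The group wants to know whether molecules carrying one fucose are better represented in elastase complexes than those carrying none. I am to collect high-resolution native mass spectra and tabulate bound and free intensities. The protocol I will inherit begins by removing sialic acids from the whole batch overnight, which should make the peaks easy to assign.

That first step could cost me the answer. In M1V, one fucose goes with a higher complex-to-free intensity ratio, but the advantage vanishes after neuraminidase even though the fucose survives. M3 shows no detectable advantage to begin with, so I need to keep the variants, 14 Da apart, separate in my analysis.

For each variant, I want the monofucosylated complex-to-free ratio divided by its non-fucosylated counterpart, before and after digestion, with matched substoichiometric elastase and independent repeats. I'll split the batch today and base my statement about native binding on the undigested half.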